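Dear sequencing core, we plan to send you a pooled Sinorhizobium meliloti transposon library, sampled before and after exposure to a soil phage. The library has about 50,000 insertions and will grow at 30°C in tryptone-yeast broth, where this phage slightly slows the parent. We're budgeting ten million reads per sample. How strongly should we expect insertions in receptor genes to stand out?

Possibly very little. Enrichment depends on how much better a mutant fares than its neighbours, and your parent is hardly harmed. Where a medium keeps receptor display low, cells with working genes are already largely protected, so losing those genes brings little advantage. Your receptor insertions could stay near their starting abundance, and you might wrongly dismiss the genes.

We can't tell whether that explains your weak killing. It is the probable reason that LUZ24-like phages can select receptor mutants of Pseudomonas aeruginosa PAO1 in acetate minimal medium but not in LB. Even there, labs report mixed outcomes.

Because the medium can make or break the selection, please look for one in which your parent clears before sending samples. Compare your broth with two or three defined media, starting at 10⁵ CFU/mL, with and without phage at an MOI of 1. Follow growth until the controls level off. Choose visible clearing and a low infected-to-control curve area, then use that medium to grow the library, challenge it and validate the individual hits.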